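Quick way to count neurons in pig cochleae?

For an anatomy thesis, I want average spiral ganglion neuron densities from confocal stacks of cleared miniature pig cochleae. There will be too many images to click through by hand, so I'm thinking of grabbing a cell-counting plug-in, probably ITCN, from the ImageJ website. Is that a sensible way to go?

Best answer: Get ITCN from UC Santa Barbara instead, and put 0.1 in its threshold field. The ImageJ website's copy lacks that field and overcounts spiral ganglion neurons about 1.6-fold on average in confocal images of cleared, unstained guinea pig cochleae. Santa Barbara's at 0.1 lands near the human average.

Pig tissue may behave differently, so count some of the same areas blind by hand, spread over animals and turns. If the plug-in keeps coming out well above you, it's inflating. Do that check before the full batch, and put the version and threshold in your thesis.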